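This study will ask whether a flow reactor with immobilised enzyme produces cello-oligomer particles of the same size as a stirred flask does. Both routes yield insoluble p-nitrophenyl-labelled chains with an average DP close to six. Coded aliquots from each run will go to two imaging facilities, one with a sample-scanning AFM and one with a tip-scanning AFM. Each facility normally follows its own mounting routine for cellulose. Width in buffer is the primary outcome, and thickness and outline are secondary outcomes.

The mounting routine is left to each facility, yet for this material the support changes the apparent shape. A site using graphite would see soft, circular, poorly tracked objects, and a site using mica would see rigid sheets. Their thicknesses would agree to within about half a nanometre, concealing the problem with the primary outcome. Both sites will therefore use mica, and widths obtained on graphite will not be analysed.

**Preparation.** Operators will adjust each aliquot to about 4 mg/mL in water and spread 60 µL onto about 1 cm² of fresh-cleaved, untreated mica. After 16 hours in air at room temperature, specimens will be rinsed with deionised water and freed of droplets under gentle carbon dioxide. A nail-polish barrier will be applied and left to set. Mounted specimens will receive about 220 µL of 50 mM sodium acetate, pH 5.0.

**Acquisition.** Both instruments will run in tapping mode, with probes of approximately 0.25 N/m and 5 nm radius. Force will be minimised to avoid displacing sheets. Height and phase will be stored, with phase serving only as corroboration of rigidity because it is sensitive to adhesion.

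**Eligibility.** A sheet will qualify if it is isolated, looks the same in trace and retrace, and keeps its outline on rescanning. Overlapping aggregates will be excluded. Should crowding require a lower loading, the change will apply to every run at both sites.

**Analysis.** Several profiles will be taken per sheet, and widths will be summarised by run before the routes are compared within each facility. Thickness will be checked against 0.5 nm × DP plus a small allowance for the label. Heights of 8–10 nm will be listed separately as possible double sheets or longer chains.

**Scope.** Conclusions will concern mica-bound, dried and rehydrated particles. The choice of support has limited, mainly qualitative backing, surfaces may select or reorganise assemblies, and this preparation has not been tested against dilute or never-dried deposition.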